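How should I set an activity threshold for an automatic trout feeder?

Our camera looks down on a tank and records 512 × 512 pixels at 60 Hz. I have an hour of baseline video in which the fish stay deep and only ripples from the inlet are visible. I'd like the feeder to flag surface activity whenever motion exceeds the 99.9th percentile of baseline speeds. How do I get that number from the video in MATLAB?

The usual approach is to run a Kanade-Lucas-Tomasi tracker with its default 31 × 31 window and three pyramid levels, then take the percentile. On bare ripples, that tracker can make large false jumps, which land in exactly the tail you care about. Your threshold could end up so high that it misses real activity.

The probable cause is that a small patch matches a different, similar ripple, with the coarse levels allowing it to search far away. Shrinking the patch gives it even less to go on. Make it much larger instead.

1. Create a tracker that pools many ripples and searches nearby. This is the main fix.

```matlab
tracker = vision.PointTracker('BlockSize', [129 129], ...
    'NumPyramidLevels', 1, 'MaxBidirectionalError', 8);
```

2. Leave the forward-backward limit at 8 pixels. Tightening it to 0.25 to clean up the data can throw out most of your baseline.

3. Pick many seed frames across the hour and run `detectMinEigenFeatures` on each. Track 32 frames onward and, separately, 32 frames backward. Join the halves and keep complete tracks.

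4. Calculate v(t) = x(t+1) − x(t) for both coordinates. Speed is `hypot(vx,vy)`, in pixels per frame.

5. Before processing everything, run a short excerpt at widths of 31, 65 and 129. Draw the tracks on the video, inspect lone speed spikes and record how many tracks survive. The suggested values have only qualitative support, so this check matters. Choose a narrower window only if false jumps are no more common, and add a level only if real motion outruns the tracker.

6. Pool the speeds and take `prctile(speed,99.9)`. Use identical tracker settings in the feeder.

Treat that threshold as provisional. Keeping only complete tracks tends to trim the extremes, and a wide window may average away a small splash. Check it against separate quiet and feeding clips before relying on it.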